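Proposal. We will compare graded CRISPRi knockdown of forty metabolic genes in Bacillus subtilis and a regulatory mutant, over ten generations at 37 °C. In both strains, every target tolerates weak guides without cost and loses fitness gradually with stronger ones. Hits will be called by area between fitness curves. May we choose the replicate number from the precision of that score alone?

Review. Powering a study on an average is risky if the effect is concentrated in a small part of the data. In timing experiments, for instance, a few reports of entirely the wrong event average into what seems a slight general shift. Area likewise shrinks a real difference when a gene is so sensitive that both strains sit at the fitness floor for all but the weakest guides.

Your panel contains no such genes. Its weak guides are harmless and its curves descend gradually, which is where area works well. Go ahead: estimate the score's variation between independent cultures, and choose enough replicates to resolve the smallest area you care about.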